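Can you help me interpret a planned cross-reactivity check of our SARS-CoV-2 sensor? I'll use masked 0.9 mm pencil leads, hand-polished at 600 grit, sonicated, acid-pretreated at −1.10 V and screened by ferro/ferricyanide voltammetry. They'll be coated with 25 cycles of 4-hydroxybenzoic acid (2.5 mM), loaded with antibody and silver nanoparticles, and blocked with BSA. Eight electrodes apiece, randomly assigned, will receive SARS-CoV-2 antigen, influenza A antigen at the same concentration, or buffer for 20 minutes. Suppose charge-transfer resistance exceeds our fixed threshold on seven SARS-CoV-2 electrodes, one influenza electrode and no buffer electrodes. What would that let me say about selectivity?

Let's start with what differs between our groups besides the antigen. Every reading comes from a different hand-made electrode, and resistance depends on exposed area, roughness and film coverage. With a fixed threshold, those differences don't cancel for any single electrode, so an unusually resistive one could read positive without binding anything.

Could that produce our pattern? We've masked and screened the leads, which limits the spread, and assigned them randomly, so the remaining variation has no reason to favour one group. We would need seven of the eight high readers in the two antigen groups to land on SARS-CoV-2 by luck. Fisher's exact test puts a split that extreme at about 0.01, two-sided. And if fabrication alone often crossed the threshold, we'd expect positives with buffer, where we have none. Electrode variation could plausibly explain the single miss or the single influenza positive, but hardly the overall contrast.

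Next, we could ask whether any protein would raise the resistance just by sticking. Buffer alone can't answer that, but influenza antigen at the same concentration is a fair challenge, and seven of its eight electrodes stay below threshold. The two stocks could differ in carrier protein or additives, but these would have to survive dilution at levels sufficient to block an already BSA-coated surface. Nothing here suggests that, and the stock compositions would readily tell us.

So we can say that the sensor responds preferentially to SARS-CoV-2 antigen over influenza A antigen at this concentration and a 20-minute exposure, reporting seven of eight, one of eight and zero of eight for buffer, with the resistance values alongside. We shouldn't claim zero cross-reactivity, because one in eight is indistinguishable from buffer yet too imprecise to exclude some influenza response. Our selectivity claim stands for this comparison, while other coronaviruses, higher interferent concentrations and nasal samples would need their own tests.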